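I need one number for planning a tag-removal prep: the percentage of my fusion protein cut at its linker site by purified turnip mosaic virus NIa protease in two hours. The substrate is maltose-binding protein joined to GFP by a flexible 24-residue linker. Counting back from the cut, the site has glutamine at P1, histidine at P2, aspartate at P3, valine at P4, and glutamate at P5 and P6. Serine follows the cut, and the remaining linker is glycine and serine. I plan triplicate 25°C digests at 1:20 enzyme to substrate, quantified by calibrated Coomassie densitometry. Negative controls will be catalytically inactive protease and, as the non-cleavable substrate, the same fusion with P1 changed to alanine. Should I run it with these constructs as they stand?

Your site reads EEVDHQ↓S, which supplies the P4 valine, P2 histidine, P1 glutamine and small following residue that this protease prefers. The acidic residues may influence the rate, but that is part of the number you want, and a flexible 24-residue linker should keep the site accessible.

The sequence also contains EEVD, a caspase-like motif that survives in your alanine mutant. That could matter in a eukaryotic lysate, but you are using purified NIa, and the inactive-protease control would expose cutting by contaminants carried with the substrate.

The alanine substitution could mislead if it created another site, since alanine is acceptable just after a cut. However, that register would put histidine at P1, aspartate at P2 and glutamate at P4, losing all three main recognition features. The glycine and serine linker offers no substitute glutamine, so I expect the control to stay essentially intact. It would also reveal cutting within either protein domain. The inactive protease may still bind substrate, but it is in separate tubes and SDS will dissociate the complex.

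The protease also takes up Coomassie and, if untagged, runs near 27 kDa, close to released GFP. At 1:20 its contribution is small and visible in your control lanes, while released maltose-binding protein at about 43 kDa and the fusion at about 70 kDa are well separated for measurement. Your calibration handles their different staining, and ordinary heating in sample buffer unfolds GFP so that it migrates normally.

Finally, NIa can trim its own C terminus and may lose activity during incubation. That would complicate a rate constant, but any such loss belongs in a two-hour yield for a prep at the same concentrations, buffer and temperature.

Yes, run it with the constructs as they stand.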